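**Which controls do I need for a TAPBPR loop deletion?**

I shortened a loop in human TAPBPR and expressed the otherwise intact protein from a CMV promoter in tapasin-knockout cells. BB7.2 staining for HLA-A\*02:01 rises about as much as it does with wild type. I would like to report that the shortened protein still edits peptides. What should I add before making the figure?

**Best answer:** People normally add full-length TN6, but that mutant rescues too, despite losing binding to folded MHC-I. It probably chaperones nascent molecules, and your deletion might do likewise.

Put the wild-type, TN6 and deletion luminal domains on the HLA-G transmembrane domain so they can reach the surface, and verify their expression. Compute (mutant − vector)/(wild type − vector) from your staining. Treat rescue as a proxy for editing only if wild type works and TN6 drops to about zero. Check this yourself, as the evidence comes from one overexpressing line.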